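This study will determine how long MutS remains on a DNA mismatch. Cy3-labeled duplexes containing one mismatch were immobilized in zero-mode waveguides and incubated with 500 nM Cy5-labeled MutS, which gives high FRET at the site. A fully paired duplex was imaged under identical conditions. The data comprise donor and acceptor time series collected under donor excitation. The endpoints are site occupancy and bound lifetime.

Binding calls will require a donor decrease. MutS adsorbed to the waveguide can raise the acceptor without changing the donor, so thresholding FRET efficiency would create events and join separate ones. Subtracting a constant cannot remove this fluctuating signal.

After background and bleed-through correction, frames where the donor falls to background will be excluded. Each molecule's unbound donor intensity, D0, will be the median of its upper plateau. Every frame will receive the score **M = A × (D − D0)²**, where A and D are the acceptor and donor intensities.

Each trace will have its own threshold, because M depends steeply on brightness. This will initially be one eighth to one quarter of the bound level and must exceed baseline noise. Frames above it will supply occupancy and lifetimes.

Because the score has had little validation, we will inspect event boundaries for opposing intensity steps and check that the paired duplex with 500 nM labeled MutS yields essentially no sustained events. Low-FRET binding may go undetected.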